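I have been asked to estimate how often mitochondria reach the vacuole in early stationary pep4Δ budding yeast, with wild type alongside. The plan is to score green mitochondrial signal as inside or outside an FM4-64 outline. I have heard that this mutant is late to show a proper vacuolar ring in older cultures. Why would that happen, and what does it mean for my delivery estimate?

I cannot give a mechanism, because none has been established. Pep4 is a vacuolar protease, but knowing that does not explain the delay. The cells might just move dye slowly. They might also have stalled or be dying, and then waiting would not finish the job.

What I can plan around is the behaviour. Early stationary yeast are reported to label their vacuoles considerably later than log-phase yeast. At that stage pep4Δ falls behind wild type, with many cells still carrying surface dye and puncta after 3 h. That holds for one S. cerevisiae background, at least, grown for about 32 h from OD600 0.2 at 30 °C in synthetic glucose medium with casamino acids. I need to look at ours.

My whole estimate depends on the boundary. If I mistake plasma membrane for a vacuolar ring, cytoplasmic mitochondria become "delivered". If I discard poorly labelled cells, I may be describing an unrepresentative part of the mutant culture.

So I will run a staining pilot first:

1. I will give 2 µM FM4-64 for 5 min, wash, and chase for 3 h in place of the log-phase half hour.
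2. I would rather not refeed these cells, so I will use each culture's cell-free spent medium for all three operations. The pilot must also show whether the timing works in that medium.
3. At 3 h, I will tally clean rims against surface or punctate staining in both strains at matching culture age. Nearly all clean means the schedule stays.
4. If many lag, I will test 5 h, keeping it only if it actually helps. I would then offset the pulses to keep imaging ages equal.
5. If labelling is still incomplete, I will measure viability and report the incompletely labelled fraction.

If the mutant passes, I will score against FM4-64. Otherwise I will score both strains against a validated independent vacuole marker.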